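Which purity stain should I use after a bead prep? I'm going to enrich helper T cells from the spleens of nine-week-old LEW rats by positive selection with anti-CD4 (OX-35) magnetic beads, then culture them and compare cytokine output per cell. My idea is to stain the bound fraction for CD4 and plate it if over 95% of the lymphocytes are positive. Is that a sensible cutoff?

Add CD3 or TCR to the stain, and score purity as the percentage of live singlets positive for both that marker and CD4. In LEW spleen, most marginal zone B cells also have CD4 on their surface, nearly half at T-cell brightness. Their staining predicts that your beads will capture them too, and a CD4-only readout would pass them as helper cells.

Include CD45RA and HIS57 to see how many came through. If they spoil the purity, first try removing CD45RA-positive cells before selection, then apply your cutoff to the double-positive figure.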